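Markers that seem exclusive often prove shared once more populations are examined.

In early chick retina, staining for neurofilament-M overcounts ganglion cells, the neurons that connect eye to brain. Precursors of the other neuronal classes briefly express the same protein, and some even migrate toward the same surface.

In the resting mouse abdominal cavity, CD115 is used to recognise macrophages, but apparent dendritic cells display it as well. Separating the mixture takes another stain, for RELMα. In each tissue, the expected class collects outsiders.

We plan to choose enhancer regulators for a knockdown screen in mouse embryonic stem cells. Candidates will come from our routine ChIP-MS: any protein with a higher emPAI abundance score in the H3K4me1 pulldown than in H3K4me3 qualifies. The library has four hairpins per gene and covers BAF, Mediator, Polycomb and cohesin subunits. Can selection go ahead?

Our candidate class can collect outsiders too. Pulldowns reflect a protein's entire footprint, and Polycomb footprints extend around repressed promoters, where both marks are sparse. Expect near ties, with PRC2 narrowly qualifying and its knockdown effects wrongly attributed to enhancers. Unlike the extra cell stain, an extra H3K27ac pulldown would only be suggestive, so use protein identity before ordering:

1. Average replicates and require fivefold enrichment over control.
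2. Record each H3K4me3/H3K4me1 ratio, marking near ties ambiguous.
3. Flag every PRC1 and PRC2 subunit.
4. List those subunits separately from enhancer candidates, as possible binders around repressed promoters.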